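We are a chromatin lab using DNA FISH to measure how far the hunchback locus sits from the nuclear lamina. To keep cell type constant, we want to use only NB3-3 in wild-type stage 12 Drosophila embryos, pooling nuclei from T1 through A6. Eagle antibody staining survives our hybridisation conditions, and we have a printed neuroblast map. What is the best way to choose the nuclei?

Most people would take the Eagle-positive nucleus at the mapped position, but that would mix two cell types. Thoracic hemisegments have five Eagle-positive precursors to the abdomen's four, and the extra one, provisionally NB3-4, occupies NB3-3's expected place.

Add Msh and Engrailed, keeping Msh if channels run short. Disregard the posterior, Engrailed-positive pair and measure the remaining Eagle-positive neuroblast that lacks Msh. In the thorax, it lies directly lateral to Msh-positive NB3-4. This arrangement rests on limited evidence, so check it by eye in several hybridised embryos before pooling.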